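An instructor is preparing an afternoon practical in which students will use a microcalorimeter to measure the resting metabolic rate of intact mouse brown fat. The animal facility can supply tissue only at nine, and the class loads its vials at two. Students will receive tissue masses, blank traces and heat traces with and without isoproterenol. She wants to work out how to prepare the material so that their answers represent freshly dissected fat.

Let fresh tissue produce basal heat B and stimulated heat S per gram. Storage leaves a fraction f of B. Because chilling spares S, measured stimulation becomes S/(fB).

After ice, even with BIOPS and rewarming, f can be about one half, so the response looks stronger as the baseline falls. Responsiveness therefore cannot certify preservation.

In nutrient-containing DMEM at 37 °C, f stays near one for up to six hours, so she should store the pieces there. Evidence being sparse, she should first estimate f = held basal/fresh basal, with a confidence interval.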